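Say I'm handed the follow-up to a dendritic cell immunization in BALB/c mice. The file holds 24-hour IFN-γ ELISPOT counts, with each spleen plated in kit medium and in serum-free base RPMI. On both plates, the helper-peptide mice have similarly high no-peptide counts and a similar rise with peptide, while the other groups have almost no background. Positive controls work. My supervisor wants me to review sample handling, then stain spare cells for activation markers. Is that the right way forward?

Spots appear in a no-peptide well when cells release IFN-γ during incubation without any added antigen. That can reflect what happened in the mouse, what happened during preparation, or the conditions in the well. A proprietary kit medium can give such counts in just one immunization group, so with only a kit-medium plate I couldn't take much comfort from the clean groups.

In that situation, though, the background falls away when the same cells sit in base RPMI without serum. My file already includes that condition, and the counts are just as high there, with similar recall. This background doesn't depend on the kit medium. Changing media would gain me nothing, and handling and activation in vivo are the right things to pursue.

1. I'll tabulate no-peptide and peptide counts for each mouse, so that I can match them to its records.
2. I'll go through harvest order, time before plating, red cell lysis, washes, viability, cell counts and operator. I'm looking for anything that separates the helper-peptide spleens from the rest, such as being processed last or with a different bottle of buffer.
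3. I'll read the animal records for the interval since the last injection and any signs of illness or inflammation.
4. I'll stain spare cells from high- and low-background mice together, without restimulation, using a viability dye, T cell markers and our usual activation panel.
5. I'll report the counts with and without peptide side by side. With background this high, the difference alone could understate recall, as a cell that secretes under both conditions cancels out.

If a handling difference tracks the high counts, I'll correct it for the next harvest. If handling was uniform and the staining shows more activated cells in those mice, I'll report that as support for activation in vivo. I'll tell my supervisor that the plan stands, and start on the harvest records.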